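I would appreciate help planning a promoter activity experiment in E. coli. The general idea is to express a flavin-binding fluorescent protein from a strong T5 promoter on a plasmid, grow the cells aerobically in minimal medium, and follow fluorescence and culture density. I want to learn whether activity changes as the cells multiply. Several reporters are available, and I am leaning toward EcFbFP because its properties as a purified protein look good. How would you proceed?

The usual approach is to pick a bright reporter and treat fluorescence/OD as promoter activity, but here that can show a shutdown that another reporter would not. EcFbFP and PpFbFP both produce steadily decreasing ratios during exponential growth, particularly with glycerol. YFP and iLOV stay nearly constant. Purified-protein properties won't warn you, since EcFbFP equals iLOV in quantum yield and loads flavin better.

Here is the plan I recommend.

1. Build your construct with iLOV. This choice matters most, because it removes the decline on either glucose or glycerol.
2. Make a YFP or GFP benchmark, keeping the promoter, vector and host unchanged.
3. Put replicate wells of both strains and nonexpressing cells on a single well-aerated plate, using your intended medium and inducer levels.
4. Calculate fluorescence/OD in each channel and subtract the nonexpressing cells' value.
5. Compare the curves within exponential growth, for instance from OD 0.4 to 0.8.

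Should iLOV depart from the benchmark, let mRNA measurements decide. When the two follow the same course, go ahead and interpret it as promoter behavior.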